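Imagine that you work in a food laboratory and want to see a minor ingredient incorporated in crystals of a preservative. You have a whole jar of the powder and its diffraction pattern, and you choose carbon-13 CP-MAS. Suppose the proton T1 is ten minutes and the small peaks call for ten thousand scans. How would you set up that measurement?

The standard rule is to wait 1.3 times T1 between scans, and that commits you to three months. So see whether you can change T1.

Take two spare portions. Add 1.6 mole percent of anhydrous copper(II) chloride to one, and ball-mill each, completely dry, for thirty minutes at thirty hertz. Notice that you aren't regrowing any crystals. With copper, this can cut T1 by about three orders of magnitude. Why the second portion? Because although paramagnetic copper is probably involved, grinding alone may deliver much of the benefit.

Now, the little evidence we have is for benzamide:nicotinamide, in a form that grinding favours. Your preservative might gain less, and even stable polymorphs can convert in a mill. So compare both diffraction patterns with the original, compare linewidths, and remeasure T1, going out to long delays.

If the structure changes, grind more gently or use untreated powder. If both stay slow, try another loading. If one is fast, intact and well resolved, run it at 1.3 times its new T1, choosing the copper-free one when both qualify.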